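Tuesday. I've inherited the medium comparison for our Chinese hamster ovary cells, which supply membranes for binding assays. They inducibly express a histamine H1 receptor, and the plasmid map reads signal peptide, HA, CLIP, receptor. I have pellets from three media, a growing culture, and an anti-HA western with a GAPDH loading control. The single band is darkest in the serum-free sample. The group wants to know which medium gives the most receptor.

I need to know what that band counts. With HA between a signal peptide and CLIP, anti-HA can miss mature, N-glycosylated receptor even on a denaturing gel. Hamster cells glycosylate receptors too, so the darkest lane might simply hold the largest immature backlog. The evidence is slim and may not extend to our construct, so I'll put identical lysates against anti-HA and anti-SNAP/CLIP and see whether the patterns match.

My numbers will come from anti-SNAP/CLIP. I need parental and uninduced controls, plus a fresh induction with about 6 µM tunicamycin from start to finish. Receptor bands should be missing from parental cells, and tunicamycin should swap the upper, mature band for a lower one. I'll heat samples at 60–65 °C and avoid boiling.

For each medium, I'll subtract background, add the mature and immature bands, and divide by GAPDH. I'll also record the mature share of that sum, since the medium could affect processing. Before recommending one, I'll check the trend with near-saturating radioligand binding to membranes, remembering that this counts only receptor able to bind.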